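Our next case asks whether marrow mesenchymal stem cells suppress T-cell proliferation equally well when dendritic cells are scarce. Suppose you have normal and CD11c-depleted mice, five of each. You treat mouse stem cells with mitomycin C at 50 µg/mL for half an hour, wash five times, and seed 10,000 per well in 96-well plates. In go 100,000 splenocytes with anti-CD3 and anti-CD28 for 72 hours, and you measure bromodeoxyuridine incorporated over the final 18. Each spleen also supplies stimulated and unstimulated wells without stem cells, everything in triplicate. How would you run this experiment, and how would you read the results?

Bromodeoxyuridine reports DNA synthesis by any cell in the well, so stem cells escaping arrest could add signal and make suppression look weaker. However, 50 µg/mL mitomycin C for half an hour is an ordinary, strong arresting treatment. The stem cells also start at a tenth of the splenocyte number, while roughly 30,000 T cells can divide repeatedly. Escape would have to be extensive to compete, and the same preparation goes into both groups. Wells containing treated stem cells alone can confirm a low background. Five washes make drug carryover similarly unlikely to matter.

Depletion might also change the T-cell response before any stem cells are added. Anti-CD3 and anti-CD28 largely bypass antigen presentation, though, and other accessory cells remain. Each spleen's own stimulated wells account for a moderate baseline shift. Only a response falling close to the unstimulated level would prevent comparison.

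The experiment can run as described. Confirm depletion by flow cytometry, let one batch of treated stem cells attach, and add equal numbers of viable splenocytes, with both groups represented on each plate. Add bromodeoxyuridine at 54 hours and read at 72, spinning the plates before removing medium so that lymphocytes are retained. For each mouse, subtract the unstimulated background, divide the coculture signal by the stimulated signal without stem cells, and subtract that fraction from one to obtain suppression. Compare the five values per group.

Normal splenocytes should show clearly reduced incorporation with stem cells. Less suppression in depleted spleens, with a sound stimulated response, would indicate that CD11c-positive cells contribute to the effect. Similar suppression would indicate that normal numbers of them are unnecessary under these culture conditions.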